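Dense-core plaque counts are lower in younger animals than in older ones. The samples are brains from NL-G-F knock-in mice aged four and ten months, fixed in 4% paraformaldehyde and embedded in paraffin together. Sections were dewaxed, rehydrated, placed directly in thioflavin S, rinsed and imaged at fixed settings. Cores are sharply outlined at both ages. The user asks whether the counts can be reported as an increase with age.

These counts arise when thioflavin S binds fibrillar amyloid in plaque cores, which accumulate as the mice age. The dye needs neither antibodies nor antigen retrieval.

Fixation becomes a concern in this line when paraformaldehyde-fixed sections are retrieved, usually with formic acid, and immunostained to show plaque shape or Aβ38. Plaques can then look falsely diffuse, and Aβ38 can smear. Such work calls for Bouin's or Davidson's fluid and a comparison of fixatives.

Here the sections went straight from rehydration into dye, so that sequence never occurred. Thioflavin S without formic acid is in fact the usual check on dense cores when immunostaining is in doubt. Keep the existing blocks and proceed with the analysis.

Sample matching anatomical levels, apply one intensity threshold and one minimum size, and count with the ages concealed. Divide by the area examined and average the sections within each mouse before comparing groups. If the difference holds across animals, report it as an increase in thioflavin-positive cores with age, since the dye does not measure total Aβ.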